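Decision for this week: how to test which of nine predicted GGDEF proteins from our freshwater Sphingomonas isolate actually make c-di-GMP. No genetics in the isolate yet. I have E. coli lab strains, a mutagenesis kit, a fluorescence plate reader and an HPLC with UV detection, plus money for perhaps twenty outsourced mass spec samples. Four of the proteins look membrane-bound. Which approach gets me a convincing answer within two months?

Express all nine in E. coli with a fluorescent c-di-GMP reporter, then confirm the hits by mass spec against empty vector and catalytic mutants. This avoids purification and lets you test the membrane proteins at full length.

Request a riboswitch reporter with a built-in reference color now, and spend three weeks cloning tagged genes into a compatible arabinose-inducible vector. Screen at 0.002, 0.02 and 0.2% arabinose at about 25 °C, with empty vector and a known active cyclase such as DgcZ. If the reporter is delayed, Congo red plates with a curli-producing strain or swimming in 0.3% agar will do.

In weeks four and five, change the catalytic acidic residue of each hit to alanine and check by Western blot that expression is unchanged. Book the mass spec for week six. Triplicates of empty vector and three hits, plus duplicates of their mutants, use eighteen samples. With more hits, prioritize duplicate wild-type samples and compare mutants by reporter. Keep empty vector as the baseline, since a dead cyclase may lower the host's own c-di-GMP and exaggerate the apparent rise. This does not happen in every system, so check each mutant against empty vector by reporter.

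Keep the HPLC for soluble hits, where purified protein with 0.5 mM GTP and 10 mM magnesium chloride, followed at 253 nm, gives direct proof.

Report negatives as inactive under these conditions, since they may need a missing signal. If one also has an EAL domain, inactivate that and retest.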